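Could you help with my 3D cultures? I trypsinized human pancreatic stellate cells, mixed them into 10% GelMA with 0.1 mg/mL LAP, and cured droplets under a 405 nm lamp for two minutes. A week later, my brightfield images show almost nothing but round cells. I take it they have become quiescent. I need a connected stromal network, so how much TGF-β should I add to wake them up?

Hold the TGF-β and run a live/dead stain, because those cells may be dying. Even mild LAP and light exposures can kill stellate cells when combined, probably through radicals. Next time, give the flask 5 mM N-acetylcysteine, from a pH 7 stock, for two hours at 37 °C just before harvest. Wash three times with PBS, since antioxidant in the gel can hinder setting, then embed promptly. Expect partial protection and networks within a week. Cast untreated cells alongside to confirm the benefit.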